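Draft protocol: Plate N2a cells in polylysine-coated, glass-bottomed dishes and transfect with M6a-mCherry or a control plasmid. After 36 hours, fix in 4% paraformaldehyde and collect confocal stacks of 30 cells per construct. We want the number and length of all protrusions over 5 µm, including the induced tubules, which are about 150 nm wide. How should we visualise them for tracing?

Comments: The treatment creates a new sort of the thing being counted. A label chosen for the usual sort may respond weakly to it, and weak response then passes for low abundance. Sandwich immunoassays show this pattern when they underread a variant of their standard, possibly because the first antibody distorts the site for the second.

Our natural choice, DiI-C18, can fill M6a tubules incompletely. Even with identical staining, we would lose counts and length mainly from the M6a dishes and understate the effect. I suggest these steps.

1. Make the control an mCherry-tagged membrane protein that reaches the surface without inducing tubules, and trace mCherry throughout.
2. If we need a common stain, give fixed cells 5 µM NBD-C6-sphingomyelin in PBS for 1–3 hours, rinse without detergent, and check its reach against the tag.
3. Compare mCherry counts and lengths before and after fixation in both groups. If either declines, collect the data from living cells.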